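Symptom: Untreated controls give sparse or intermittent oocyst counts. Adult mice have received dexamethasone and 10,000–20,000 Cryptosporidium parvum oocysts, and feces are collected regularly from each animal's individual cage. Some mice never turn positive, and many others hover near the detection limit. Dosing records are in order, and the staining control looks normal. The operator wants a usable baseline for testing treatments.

Possible cause: Solitary housing can weaken the infection itself. Detectable shedding may occur in only about 60% of animals, compared with 90% or more in groups of four, at a small fraction of the intensity. The mechanism is unknown. Adding more isolated mice will not raise counts per animal.

Check: Run quantitative PCR or flow cytometry on a subset that includes negative samples. Because support for the housing effect is limited, compare both arrangements in a local pilot.

Remedy: Start the next run with four marked mice in every cage. Take pellets directly from each, or use a ten-minute stay in a clean beaker, then return it to its cagemates. Allocate treatments randomly by cage, include a random cage effect, and retain nonshedders. Allow for clustering by multiplying animal numbers by 1 + 3ρ, where ρ is the correlation among cagemates.

If animals must live alone: Budget for 55–60% shedding, and confirm that power survives a fall to 40% with much lower counts.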